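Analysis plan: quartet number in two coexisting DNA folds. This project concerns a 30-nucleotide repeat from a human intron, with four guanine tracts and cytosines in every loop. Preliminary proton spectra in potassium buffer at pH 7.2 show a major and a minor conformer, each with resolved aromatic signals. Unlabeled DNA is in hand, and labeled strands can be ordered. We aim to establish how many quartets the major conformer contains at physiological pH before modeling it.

The count will come from a pH series on one folded sample. A neutral spectrum alone is insufficient, because protonation exchange in loop C•C pairs can remove all four iminos of the quartet beneath them, so that a four-quartet core appears to have three. We will not depend on low temperature, which may fail to arrest the loops.

**Preparation.** Using 20 mM potassium phosphate and 30 mM KCl, we will compare fast and slow cooling at pH 5.8 and 7.2 and select the condition that best enriches the target conformer. Extra salt can add broad background after acidic quenching.

**Titration.** We will acquire spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, giving priority to the points below 6. The sample will never be reannealed, since that would redistribute the conformers.

**Fold integrity.** Resolved aromatic signals must give constant conformer ratios. Iminos that disappear and return within an otherwise persistent fingerprint will be read as local exchange, and a new peak set as probable refolding.

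**Calculation.** At the pH of fullest intensity, the quartet number will be A/(4a), where A is the major conformer's summed Hoogsteen imino area and a is its mean resolved one-proton area. Peak tallies would miss coincident signals. Alkaline spectra will serve only as support, because solvent exchange also removes iminos.

**Verification.** Fewer H5–H6 TOCSY cross-peaks than cytosines will flag exchange or overlap. We will track guanine H8 shifts to locate any affected quartet, then confirm every quartet through cyclic H1–H8 NOEs at the counting pH, resolving overlaps with site-specific nitrogen-15 labels.

**Interpretation.** The mechanism is inferred from limited evidence, and our DNA may show a different pH window or none. We will apply an acidic count to pH 7.2 only if the fold survives titration.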